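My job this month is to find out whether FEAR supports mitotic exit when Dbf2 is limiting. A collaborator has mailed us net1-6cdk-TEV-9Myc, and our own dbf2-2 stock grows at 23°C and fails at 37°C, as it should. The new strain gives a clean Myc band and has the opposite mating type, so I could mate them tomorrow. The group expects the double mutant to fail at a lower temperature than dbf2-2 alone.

Tomorrow's cross might give everyone the expected answer for the wrong reason. This tagged allele reportedly aggravates dbf2-2, whereas the same substitutions without the tag suppress it. Requesting NET1-TEV-9Myc would not protect me, since the extension may matter only once the phosphosites are gone.

I will therefore treat the gift as PCR template. I will copy the stretch containing the substitutions, leave the tag behind, and install it in our wild type by delitto perfetto. Recombination can drop sites, so I need sequence across all of NET1, showing six changes and the natural stop.

Only that strain gets mated to dbf2-2. After germinating spores at 23°C and genotyping them, I will spot tenfold dilutions of several doubles next to their single-mutant siblings. The temperatures must straddle the dbf2-2 limit, or I could miss rescue.

The reversal is unexplained and rests partly on unpublished work. If anyone disputes my result, I will test normal and mutant NET1, both tagged and untagged, together in dbf2-2.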